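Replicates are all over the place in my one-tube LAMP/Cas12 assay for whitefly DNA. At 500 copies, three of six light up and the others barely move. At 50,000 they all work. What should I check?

Check first whether Cas12 is cutting early amplicons before LAMP gets going. At 500 copies, sampling chance alone won't explain half failing.

Run six replicates with and without Cas12, following the latter with a LAMP dye. Use fresh dilutions in low-bind tubes with about 10 ng/µl carrier, since dilute DNA sticks to plastic, and include blanks. If both sets now work, it was your dilutions.

If only LAMP alone is reliable, reduce Cas12/guide two- to fourfold. If your Cas12 is only moderately heat-tolerant, running cooler may preserve it, so scan down to about 46 °C, judging by reporter signal since modest amplification can suffice. Failing that, keep it in the cap, with the heated lid off, and spin it down after amplification, cooling to 37 °C first for Cas12a.

If both are patchy, work on LAMP: add loop primers if missing, try 6 to 8 mM magnesium and allow 15 minutes longer before redesigning the primers.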